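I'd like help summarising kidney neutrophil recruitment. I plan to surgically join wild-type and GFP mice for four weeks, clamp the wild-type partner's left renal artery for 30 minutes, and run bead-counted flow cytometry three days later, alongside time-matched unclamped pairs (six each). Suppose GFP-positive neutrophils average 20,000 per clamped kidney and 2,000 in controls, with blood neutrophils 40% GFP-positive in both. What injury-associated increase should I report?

I first need to ask whether neutrophils suit parabiosis. The method traces circulating cells, and relies on the labelled share in blood representing the cells entering tissue. That can fail for long-lived residents or cells that multiply locally. Neutrophils are short-lived, do not divide once mature and reach the kidney from blood, so four weeks is ample. They need not mix to 50%, and I have a measured 40% in both groups. GFP-positive cells should thus represent about two-fifths of the total, which I can check against the GFP-negative neutrophils in the same samples.

Could the joining surgery itself inflame the kidney? It could shift the baseline, but both groups undergo it and have four weeks to recover, so it would not plausibly create a tenfold difference. The clamping operation adds a wound, making sham surgery the best control, although I would expect its renal effect at three days to be small beside 30 minutes of ischaemia.

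I also wonder about neutrophils left in vessels. Blood carryover would have to rise many-fold to explain 18,000 extra cells, which is unlikely with comparable perfusion, and cells adhering to injured vessels are part of recruitment anyway.

I would report a tenfold increase, or 18,000 additional partner-derived neutrophils per kidney at day three. Dividing by 0.40 gives an estimated 50,000 total neutrophils against 5,000, an increase of about 45,000, with the fold change unaltered. I would label that total as chimerism-adjusted and describe it as accumulation at day three.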